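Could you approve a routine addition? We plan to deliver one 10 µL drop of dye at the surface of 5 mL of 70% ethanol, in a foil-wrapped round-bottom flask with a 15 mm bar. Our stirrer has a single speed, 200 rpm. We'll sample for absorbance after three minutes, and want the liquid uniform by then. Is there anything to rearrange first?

Surface delivery into a small stirred volume did catch my eye. Liquid added that way probably rests on top for a while, and with brisk stirring, letting it fall a few centimetres mixes it five to eight times sooner, rivalling a doubling of speed.

That advantage, however, seems to need a current strong enough to carry off the drop once it is inside. Yours is a 200 rpm stirrer, and at that speed, in this flask and volume, a raised feed doesn't help. Mixing takes some tens of seconds either way, comfortably within your wait. Add the dye at the surface and sample at three minutes, as planned.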